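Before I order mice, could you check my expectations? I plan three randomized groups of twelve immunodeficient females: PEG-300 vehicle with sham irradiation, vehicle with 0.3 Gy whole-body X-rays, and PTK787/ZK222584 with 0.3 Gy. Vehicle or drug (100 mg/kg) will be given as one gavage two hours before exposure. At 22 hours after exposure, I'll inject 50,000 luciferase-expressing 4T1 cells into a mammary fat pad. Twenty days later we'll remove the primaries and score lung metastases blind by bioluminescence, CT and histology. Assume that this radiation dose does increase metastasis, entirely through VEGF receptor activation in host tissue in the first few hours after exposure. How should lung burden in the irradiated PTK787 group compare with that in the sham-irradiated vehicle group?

The two groups differ in both radiation and drug, so I need to ask whether the drug does anything besides cancel the radiation effect.

My first concern is carryover. PTK787 can inhibit tumour angiogenesis, and if it remained active after implantation, it could lower lung burden independently of radiation. However, it is a reversible kinase inhibitor that mice clear quickly, with a half-life of a few hours at most. The cells arrive 24 hours after a single gavage, by which time I'd roughly expect a percent or less of the peak concentration. To change the answer, that residue would have to suppress growth or dissemination appreciably over twenty days. Antitumour effects with this compound generally need continued daily dosing, and the new implant's demand for vessels develops over the following days. A lasting effect of one brief blockade on normal adult vessels is also unlikely to be large.

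The opposite concern is that the drug could disappear too early, leaving some radiation signalling intact. But oral absorption is rapid, and 100 mg/kg is a substantial dose that should cover exposure and the next several hours. Since you assume the whole effect runs through VEGF receptors in that window, the timing fits. Signalling that resumes later would not restore an effect that needed that early activation. The tumour cells themselves are never irradiated, and vehicle and handling are matched.

I therefore expect lung burden in the irradiated PTK787 group to be about the same as in the sham-irradiated vehicle group, with both below the irradiated vehicle group. I would not expect a meaningful fall below the sham level. A sham-irradiated PTK787 group would demonstrate the absence of an independent drug effect directly, but its omission doesn't change this prediction.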